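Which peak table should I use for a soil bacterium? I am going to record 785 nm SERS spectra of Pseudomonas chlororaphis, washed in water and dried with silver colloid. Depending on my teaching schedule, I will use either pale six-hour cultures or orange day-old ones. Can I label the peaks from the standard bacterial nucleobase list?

Check before labelling. In P. aeruginosa, secreted pigment can dominate washed, dried cells at 6 hours yet be insignificant in older, coloured cultures. That is a reason to test your species, whatever its broth looks like.

Measure 3, 6 and 24 hour harvests at OD 0.3 on three days, beside blank colloid, the filtered last wash, and standards of nucleobases and your strain's phenazine pigments. Pigment found only with cells is cell-associated. If the wash contains it, wash more and retest. Then keep one harvest time and density, and label from the matching standards.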